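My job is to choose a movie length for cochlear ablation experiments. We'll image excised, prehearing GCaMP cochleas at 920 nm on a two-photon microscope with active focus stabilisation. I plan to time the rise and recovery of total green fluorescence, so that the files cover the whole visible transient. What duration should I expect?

Focus drift is the obvious worry, but the stabiliser covers that.

I am also pooling light from several sources, which misleads whenever the sum is credited to one. In cytometry, the glowing inhibitor trans-Ned 19 gets mistaken for a green reporter that way. Here, injured epithelium can brighten without indicator, with similar timing and PPADS sensitivity, so assigning the light to calcium takes identically ablated indicator-negative tissue.

But I'm only asking how long the image stays bright. Any tissue contribution belongs in the movie too, and knowing its share couldn't change my choice. I expect roughly a minute. I'll time the total signal as planned, and allow 30 seconds of baseline plus a comfortable margin after recovery.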